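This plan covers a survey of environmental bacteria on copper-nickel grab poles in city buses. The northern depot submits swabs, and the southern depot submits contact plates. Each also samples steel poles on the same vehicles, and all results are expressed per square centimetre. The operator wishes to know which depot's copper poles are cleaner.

Depots will be compared only within one sampling method. On copper, contact plates can yield 100–1,000 times more colonies than swabs, probably because injured cells recover on gel but die during swabbing and elution. Agreement on steel cannot rule this out. Both depots will therefore use both methods on separate, equal areas of each metal. We will calculate G = mean log10(contact count) − mean log10(swab count) and estimate the copper-specific effect as G(copper) − G(steel). Field gaps may be smaller, so no assumed conversion will be applied.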